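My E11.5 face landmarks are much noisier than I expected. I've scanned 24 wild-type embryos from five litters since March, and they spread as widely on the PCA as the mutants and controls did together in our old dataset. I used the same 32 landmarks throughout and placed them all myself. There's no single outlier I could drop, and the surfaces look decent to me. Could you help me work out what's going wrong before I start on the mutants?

My best bet is developmental stage. E11.5 embryos can differ by half a day, even within litters, while the face is changing rapidly. Plot PC1 against tail somite count, or centroid size, coloured by litter. If there's a trend, regress it out and stage match your mutants.

Next, landmark ten embryos twice, blind and a few days apart. If repeats scatter nearly as much as individuals, redefine or drop the worst landmarks. Clustering by scan date regardless of stage suggests fixation differences, so standardise fixative and timings and process mutants alongside littermates. Bouin's, or scanning lightly fixed embryos in air, can distort shape despite decent surfaces. This varies between labs, so compare photographs of a few embryos fresh, fixed and after scanning.

Separate PCAs aren't directly comparable, so also put both datasets through one Procrustes fit using shared landmarks. The extra spread may disappear. If it survives all these checks, treat it as biological and use it to set your sample size.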